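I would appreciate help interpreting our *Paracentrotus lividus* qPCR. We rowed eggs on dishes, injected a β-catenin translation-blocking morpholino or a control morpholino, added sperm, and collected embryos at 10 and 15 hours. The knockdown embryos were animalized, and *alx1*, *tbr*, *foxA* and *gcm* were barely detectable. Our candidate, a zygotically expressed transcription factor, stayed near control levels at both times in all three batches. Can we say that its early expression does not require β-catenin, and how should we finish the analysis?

Yes, that is the reasonable reading. An unchanged transcript is ambiguous when the morpholino arrives after fertilization, because protein already made remains active, and about 20 minutes of synthesis can activate skeletogenic genes in this species. You injected before adding sperm, so the block was present when that synthesis would have begun. The loss of *alx1* and *tbr* agrees with this, and you have no need for a timing series.

Finish with the standard analysis:

1. Subtract the Ct of a stable reference gene from the candidate's Ct in each sample to obtain ΔCt.
2. Subtract the matched control's ΔCt from the knockdown's to obtain ΔΔCt. With primer efficiencies near 100%, relative expression is 2^(−ΔΔCt).
3. Treat each batch as one biological replicate, calculate confidence intervals on the ΔΔCt scale, and plot the candidate beside the four responsive genes.
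4. Use in situ hybridization if you also want to claim that its spatial pattern is preserved.

You can then state that its overall transcript level shows no detectable requirement for β-catenin translation at these stages. The intervals will show how large a modest effect could still be.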